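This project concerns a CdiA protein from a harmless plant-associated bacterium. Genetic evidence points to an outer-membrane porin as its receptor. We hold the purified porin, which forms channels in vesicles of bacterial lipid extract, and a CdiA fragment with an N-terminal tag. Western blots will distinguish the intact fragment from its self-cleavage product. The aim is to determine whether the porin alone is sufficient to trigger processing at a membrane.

The primary comparison will use DMPC vesicles with and without porin. Channel activity in extract does not show that CdiA can insert there. BamA-binding CdiA illustrates the risk, since it needs saturated C10–C14 phosphatidylcholine, preferably DMPC, and stays uncleaved in extract that supports BamA's own function.

Reactions will begin with about 2.5 µM receptor and 1 µM fragment, freshly diluted from urea, and will be sampled for four hours at 25 °C. The outcome will be cleaved/(cleaved + uncleaved), reported for both vesicle types together with their difference. We anticipate a modest background, on the order of 10%, and will not move to a restrictive lipid merely to remove it.

The preference for DMPC is known from a single BamA-binding fragment and may not hold for this pair. We will therefore also vary chain length, saturation and headgroup, giving every lipid its own receptor-free control. Where cleavage is poor, pelleting and carbonate washing will test insertion separately. Failure in extract alone will not count against the porin, and no conclusions will extend to membranes containing lipopolysaccharide.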